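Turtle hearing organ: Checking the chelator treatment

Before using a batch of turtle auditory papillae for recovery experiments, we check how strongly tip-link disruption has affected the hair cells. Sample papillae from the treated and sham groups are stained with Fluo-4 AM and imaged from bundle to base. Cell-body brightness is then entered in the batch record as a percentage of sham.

1. Plot intensity along several treated and sham cells to locate apical puncta. These apparently hold organelle-trapped dye, which survives brief room-temperature loading and stays bright without transduction.
2. Box only the lower half of each soma, going lower in both groups if puncta intrude. Including the bright apex can make a successful treatment look ineffective.
3. Express mean intensity as a percentage of the sham mean. Expect roughly half if turtle cells behave like chick cells, but establish your own reference before rejecting a batch.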